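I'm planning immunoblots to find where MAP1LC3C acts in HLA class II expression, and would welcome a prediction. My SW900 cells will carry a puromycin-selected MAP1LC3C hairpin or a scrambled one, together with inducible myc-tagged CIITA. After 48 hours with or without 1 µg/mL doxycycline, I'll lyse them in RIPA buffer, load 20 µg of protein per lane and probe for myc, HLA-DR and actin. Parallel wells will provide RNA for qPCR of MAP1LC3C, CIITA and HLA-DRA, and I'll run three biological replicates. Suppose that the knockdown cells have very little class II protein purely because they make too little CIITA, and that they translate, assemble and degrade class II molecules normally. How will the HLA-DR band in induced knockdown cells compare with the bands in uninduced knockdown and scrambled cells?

Let's draw the chain: MAP1LC3C, then CIITA, then HLA-DRA transcript, then HLA-DR protein. We are supposing that the only break lies in the supply of CIITA. Doxycycline supplies it from a separate promoter, so we enter the chain below the break.

Now imagine that we got a misleading blot even though actin was even, the knockdown held and myc appeared on cue. What could those checks miss? They all average over the well. If only a minority of knockdown cells carried a responsive CIITA construct, those few could give a convincing myc band while saturating their own class II output, and we would mistake weak rescue for a second defect. This could happen if both vectors relied on puromycin. However, the responding fractions would have to differ severalfold between lines to hide most of the rescue. That is unlikely if we put both hairpins into one established inducible population, and myc immunofluorescence would check it.

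We could also be misled by leak, since CIITA levels too low to show on a myc blot can still drive class II. That would lift the uninduced knockdown band and shrink the contrast. To erase it, though, leak would have to approach the effect of full induction, which is unlikely, and the uninduced HLA-DRA qPCR would warn us. Timing is little concern, because 48 hours is enough to make CIITA and accumulate HLA-DR.

So we expect the induced knockdown band to be much stronger than the faint uninduced knockdown band, to match or exceed the uninduced scrambled band, and to be roughly equal to the induced scrambled band, given similar myc levels. HLA-DRA mRNA should rise alongside it while MAP1LC3C stays low. That pattern would fit MAP1LC3C acting at or upstream of CIITA supply.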